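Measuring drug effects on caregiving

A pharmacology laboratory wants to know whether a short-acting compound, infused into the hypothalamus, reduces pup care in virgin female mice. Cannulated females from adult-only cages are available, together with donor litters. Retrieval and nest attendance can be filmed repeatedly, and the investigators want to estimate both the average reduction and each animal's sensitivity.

A pup test trains the animal it measures. In virgin females, one untreated first encounter can establish parenting that resists later activation of perifornical urocortin-3 neurons. If the same holds for the drug's target, collecting baselines first will make an active compound appear weak. Familiarisation and retriever screening carry the same danger, as does the vehicle-first half of a crossover. The evidence is sparse and confined to that circuit, so both starting orders should be piloted where animals allow.

The safeguard is to treat during the first encounter. Habituate females to the room and infusion procedure without pups. Give drug, vehicle and drug at fixed intervals long enough for clearance. Controls receive three vehicle infusions with identical handling and testing.

At each session, set two pups aged one to four days opposite the home-cage nest. Remove them five minutes after first snout contact, or immediately after a bite. Record pups retrieved, retrieval latency, nest time with pups and investigation bout length, retaining non-retrievers as censored latency observations.

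The principal test is the group-by-session interaction. Controls should improve, while suppression is expected chiefly at the second drug session. An uneventful first session or absent overall group effect does not establish inactivity.

For an individual index, calculate d = session two − session three, separately for fraction retrieved and fraction of time in the nest with pups. Remove practice effects with z = (d − mean control d) / s, where s is the pooled within-group standard deviation of d. Average the two z values. Larger values indicate more suppression.

This index is unvalidated and rests on one noisy contrast. It should agree with latency changes and vary more in treated animals before being read as a trait. Confirm improvement in controls, and exclude sedation and cannula placement as explanations. Compare groups in session two, because persistent suppression reduces d. Acute and cumulative drug effects remain inseparable in this design.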